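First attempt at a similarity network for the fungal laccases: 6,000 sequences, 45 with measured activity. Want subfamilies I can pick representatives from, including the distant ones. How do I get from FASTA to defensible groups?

I'd use EFI-EST and Cytoscape. First remove fragments and check for the three cupredoxin domains and copper-binding motifs, keeping all 45 measured enzymes as references. Include known ferroxidases and ascorbate oxidases to expose misannotations.

Upload the FASTA, start at an alignment score corresponding to about 40% identity, and tighten towards 60%. Choose a range where clusters stay stable, then check them against a MAFFT and IQ-TREE phylogeny of sequences reduced to 90% identity. Stable, well-supported groups are defensible, while 45 activities are too few to set the boundaries alone.

Pick a central, full-length member per group, adding more for large or untested groups. Keep intact singletons as your distant candidates, placing them on the tree rather than loosening the threshold, and check their gene models and signal peptides before ordering.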